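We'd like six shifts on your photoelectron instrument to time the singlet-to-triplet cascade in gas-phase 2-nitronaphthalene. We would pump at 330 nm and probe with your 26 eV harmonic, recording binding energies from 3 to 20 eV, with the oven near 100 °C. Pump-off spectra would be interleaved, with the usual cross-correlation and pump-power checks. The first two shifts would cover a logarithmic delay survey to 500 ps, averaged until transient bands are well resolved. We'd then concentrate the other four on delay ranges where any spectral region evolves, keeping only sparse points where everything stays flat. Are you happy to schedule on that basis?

The spectrometer counts electrons by kinetic energy at each delay, giving the energy gaps between the populated neutral states and accessible cation states. You want changes in those counts to time the passage from singlet to triplet. That requires enough excited molecules, a probe that can ionize every stage, and spectra that differ between stages. An oven near 100 °C melts the compound and should give workable vapor, while 330 nm falls in its near-ultraviolet absorption. With an ionization energy somewhat below 9 eV and a 3.76 eV pump, the first excited-state signal should lie near 5 eV, with relaxed triplet signal around 6 to 7 eV, both clear of the ground-state bands.

The allocation of the last four shifts rests on a further assumption, that a flat stretch contains nothing worth sampling densely. With a low-energy probe, population could evolve unseen in states that cannot be ionized, but 26 eV reaches all of them, including the hot ground state and fragments. Nearby singlet and triplet states could also overlap in one band and conceal their exchange. However, you will follow changes anywhere from 3 to 20 eV, and states of different orbital character generally favor different cation channels. If two states were indistinguishable across that whole window, extra delay points would not separate them either.

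A noisy or badly spaced survey could make real evolution look flat, but you are averaging until the transient bands are well resolved, and logarithmic spacing suits a cascade that may run from femtoseconds to hundreds of picoseconds. A step between survey points would still show as a difference between its neighbors, and the retained sparse points would catch slow changes. The cross-correlation establishes whether the fastest step is resolved or only bounded, while the power checks and interleaved pump-off spectra cover multiphoton excitation, pump-induced space charge and source drift.

The plan puts the time where this measurement can yield rates, and I am happy to schedule the six shifts on that basis.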